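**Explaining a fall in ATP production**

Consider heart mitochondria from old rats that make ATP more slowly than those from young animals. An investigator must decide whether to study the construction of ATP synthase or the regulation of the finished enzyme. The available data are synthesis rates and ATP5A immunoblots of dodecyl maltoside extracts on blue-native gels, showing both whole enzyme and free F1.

This decision requires an assembly measurement made by high-resolution clear-native PAGE. The Coomassie in blue gels can break finished enzyme into F1 and Fo, perhaps unequally between age groups, and changing the extraction detergent cannot rule this out.

Fresh extracts are therefore separated without Coomassie, using cathode buffer containing 0.05% sodium deoxycholate and 0.02% dodecyl maltoside, whose mixed micelles provide the charge. Assembly is estimated as the holoenzyme's share of each lane's ATP5A signal. A reproducibly smaller share in old hearts under these conditions justifies pursuing assembly.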